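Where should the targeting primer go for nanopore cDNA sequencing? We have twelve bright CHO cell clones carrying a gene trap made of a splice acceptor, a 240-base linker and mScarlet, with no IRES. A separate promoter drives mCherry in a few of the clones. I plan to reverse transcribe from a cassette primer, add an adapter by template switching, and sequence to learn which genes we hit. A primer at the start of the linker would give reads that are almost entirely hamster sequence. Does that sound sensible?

Put it inside mScarlet instead. A long linker can contain a cryptic acceptor, and splicing there discards your primer site while leaving the clone bright. You would recover nothing, or only a minority of transcripts that spliced as drawn. Long reads cannot rescue molecules that were never copied.

Try an antisense primer 200–300 bases past the start codon. For nested amplification, use positions 120–180 and then 50–100. Align mScarlet with mCherry first, because they are closely related, and shift the primers to sites that distinguish them. Keep short molecules during bead cleanup and read filtering.

In each read, follow the sequence upstream from mScarlet until it stops matching your vector. That is the real junction. Trim off the vector portion and map the remainder. The junction should follow an AG in the vector and meet a hamster splice donor. Confirm by genomic flanking PCR that the cassette lies downstream, facing the same way.

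The evidence for this bypass comes from a single IRES construct, so your linker may behave perfectly. Comparing junctions across your clones will tell you.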